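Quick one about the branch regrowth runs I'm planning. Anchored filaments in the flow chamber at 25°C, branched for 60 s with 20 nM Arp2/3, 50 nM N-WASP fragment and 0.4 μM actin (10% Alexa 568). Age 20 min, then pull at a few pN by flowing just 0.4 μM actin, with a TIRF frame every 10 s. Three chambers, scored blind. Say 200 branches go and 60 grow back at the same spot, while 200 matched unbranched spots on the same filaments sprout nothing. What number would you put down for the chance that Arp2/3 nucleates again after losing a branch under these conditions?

Once you flow actin alone, free Arp2/3 and activator are washed away, so a new branch has to come from something left on the mother filament. Your empty control spots show that this is specific to the old junctions, as expected if Arp2/3 stays bound and nucleates again.

Could the leftover instead be an invisible stub of a snapped branch? That would require actin to break about as readily as the junction. A filament takes roughly hundreds of pN to pull apart, whereas aged junctions let go at a few pN. Bending and light can weaken actin, but the junction bears the bending too, and 10% label with a frame every 10 s is gentle. Stubs are unlikely to explain much of your 60.

I'd put down 60/200, or 30% per lost branch, with a 95% binomial interval of roughly 24–37%, and show the three chamber values alongside it. That figure covers both Arp2/3 staying on the mother filament and then nucleating, at this force and actin concentration.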